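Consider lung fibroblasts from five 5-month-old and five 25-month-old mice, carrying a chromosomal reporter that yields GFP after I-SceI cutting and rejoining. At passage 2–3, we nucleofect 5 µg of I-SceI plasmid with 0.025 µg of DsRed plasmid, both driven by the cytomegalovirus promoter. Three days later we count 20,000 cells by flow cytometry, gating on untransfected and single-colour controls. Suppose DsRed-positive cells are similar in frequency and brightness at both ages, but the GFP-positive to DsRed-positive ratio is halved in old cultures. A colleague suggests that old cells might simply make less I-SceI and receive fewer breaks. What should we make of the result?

If this result turned out to be misleading, the likeliest place would be the step you never observe directly, which is the cut. GFP requires both cutting and rejoining, so half as many breaks could look like half as much repair.

For your colleague's explanation to work, though, old cells would need to make at most about half as much active I-SceI, and less still if cutting is near saturation, while making normal amounts of DsRed. Both plasmids enter in the same nucleofection and use the same promoter. Poorer delivery, weaker promoter activity or reduced general translation should therefore affect both. DsRed is also supplied at one two-hundredth of the dose, so it is unlikely to be saturated and hiding a difference. With its frequency and brightness both matched, you would need an age effect specific to the production or stability of I-SceI. That is possible, but nothing here suggests it, and cells that receive enough of the scarce plasmid to turn red should have plenty of the abundant one.

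The other thing DsRed cannot see is the chromosomal reporter itself, which could become less accessible or less well expressed with age. To explain the whole effect, it would have to become effectively unavailable in about half the old cells, or be cut half as often throughout, across independent mice. With the same reporter at both ages, early passages and three days for cutting, I would regard that as a secondary possibility, particularly if the GFP-positive cells are equally bright.

I would read the result as a roughly twofold fall in GFP-restoring end joining in old lung fibroblasts. Lower I-SceI expression is an unlikely explanation, because your DsRed data already address its plausible causes. An I-SceI immunoblot on the first day would answer your colleague directly, but I would expect similar levels at both ages.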